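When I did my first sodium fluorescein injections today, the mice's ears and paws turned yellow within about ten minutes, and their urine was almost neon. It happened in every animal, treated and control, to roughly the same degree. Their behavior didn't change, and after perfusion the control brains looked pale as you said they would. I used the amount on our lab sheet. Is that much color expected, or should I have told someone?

That much color is expected, and you didn't need to tell anyone. Fluorescein spreads quickly through the skin and is cleared in urine, while an intact barrier largely keeps it out of the brain, hence your pale controls. It's also a handy injection check, so note any mouse that doesn't turn yellow, as it may have been underdosed.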